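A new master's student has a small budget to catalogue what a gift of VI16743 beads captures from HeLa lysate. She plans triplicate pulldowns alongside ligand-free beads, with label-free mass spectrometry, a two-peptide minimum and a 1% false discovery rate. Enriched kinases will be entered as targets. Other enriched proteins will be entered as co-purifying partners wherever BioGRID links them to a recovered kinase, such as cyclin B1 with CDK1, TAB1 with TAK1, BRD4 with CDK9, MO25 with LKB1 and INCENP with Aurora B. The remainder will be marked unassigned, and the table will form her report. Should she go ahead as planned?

The capture experiment is sound for a catalogue. Ligand-free beads account for binding to the matrix, triplicates allow enrichment to be assessed, and the peptide and false discovery thresholds keep misidentifications low. Kinases that are scarce or absent in HeLa will be missed, but that only limits the scope of the table.

The weaker step is the assignment. Calling kinases targets and their known interactors passengers works only if the ligand binds nothing but kinases. VI16743 is a broad ATP-site inhibitor, and the flat, hydrogen-bonding heterocycles that fit a kinase hinge can also fit other pockets, including the acetyl-lysine sites of bromodomains. BRD4 could therefore be binding the beads itself. Its link to CDK9 is real, but BioGRID shows only that the two can associate, and with so many kinases recovered, almost any well-studied protein will find a partner. Direct binding is a plausible risk rather than a certainty, yet the planned rule would file a potentially interesting target as already explained.

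Cyclin B1, TAB1, MO25 and INCENP raise much less concern, as they form well-defined complexes with their kinases and have no comparable reason to bind this ligand. Competition with free VI16743 would not settle the question, because displacing a kinase removes its passengers too. Blocking the bromodomains is more informative, since BRD4 holds the CDK9 complex mainly through its separate C-terminal region and should largely stay on the beads if that is how it arrived.

She should run the pulldowns as planned, but label the database matches as known kinase interactors whose route of capture is untested. For BRD4, she should add one small pulldown from lysate pretreated with about 10 µM JQ1 or vehicle, blotted for BRD4 and CDK9. Loss of BRD4 with CDK9 retained would support entering it as a probable direct binder, while retention of both would be consistent with co-purification.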